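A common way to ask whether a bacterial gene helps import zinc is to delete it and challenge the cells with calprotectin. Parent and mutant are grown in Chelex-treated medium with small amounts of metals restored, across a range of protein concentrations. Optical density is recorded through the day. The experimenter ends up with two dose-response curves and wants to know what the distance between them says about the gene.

A hasty reading of overlapping curves would dismiss a gene that really does import zinc. To see why, approximate growth by the tighter of two limits:

growth ≈ min(growth allowed by zinc, growth allowed by manganese).

The deletion lowers only the first term, but calprotectin binds both metals and lowers both. Whenever manganese sets the minimum, parent and mutant grow equally badly. The second term must therefore be lifted out of the way.

Run the main dose series with 25 µM MnCl₂ and no added zinc, keeping calcium, magnesium and iron supplied. Each heterodimer holds one manganese, so its capacity in µM is the dose in µg/mL divided by 24. At 400 µg/mL, that is about 17 µM, leaving a surplus.

Include parallel series with neither metal, 25 µM zinc, and both. Normalize growth at 10–12 hours to the same strain and medium without protein. An uptake mutant should lag with manganese alone and recover with zinc.

Results differ between laboratories, so check manganese tolerance, doses and timing in a pilot.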